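Deletion pulldowns are meant to locate where one protein grips another. Yet talin, which folds back on itself, can capture more partner after losing a proven binding domain, possibly because the deletion exposes other sites.

RNA trimming can be equally contrary. A moderately shortened molecule may misfold while a still shorter one folds correctly, probably because the first cut leaves loose strands that pair wrongly and the second removes them. In both cases, taking more away improves performance.

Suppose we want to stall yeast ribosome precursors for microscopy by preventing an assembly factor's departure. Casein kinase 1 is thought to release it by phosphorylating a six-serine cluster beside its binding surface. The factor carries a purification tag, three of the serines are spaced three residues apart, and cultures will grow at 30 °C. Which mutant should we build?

Here too, the region being altered may have a second job, so a larger change could cancel a smaller one's effect. Serine substitutions correspond to the cuts, and departure to binding or folding. This time, however, we want failure, and recovery would cost us our stalled particles.

Replacing all six serines can erase the retention caused by replacing three, probably because the extra alanines let the factor fall off unphosphorylated. The evidence comes from one factor, so compare candidates from the outset. Change the spaced trio, which fits the kinase's consensus, to alanine. Alongside it, build overlapping pairs, the trio plus one neighbour, and the full mutant. Compare their gradient distributions with wild type, and purify particles from whichever retains the factor most strongly.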